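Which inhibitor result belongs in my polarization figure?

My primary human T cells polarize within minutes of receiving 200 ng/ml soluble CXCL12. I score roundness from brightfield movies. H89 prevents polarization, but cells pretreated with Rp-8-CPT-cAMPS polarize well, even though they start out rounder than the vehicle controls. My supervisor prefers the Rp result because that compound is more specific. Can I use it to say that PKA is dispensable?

The rounder starting shape is the clue. It suggests that the compound inhibits PKA at basal cAMP, and may lose its hold when cAMP, its competitor, climbs. You might expect a Gi ligand to lower cAMP, but CXCL12 produces a rapid rise in CEM T cells that depends partly on calcium.

Above all, repeat at 50 ng/ml without changing the antagonist, and go lower if controls still polarize convincingly. A fourfold cut can expose inhibition that a strong stimulus hides. At five minutes, take 4 × area/(π × major axis²) and subtract the unstimulated value for the same pretreatment, so that baseline rounding does not masquerade as inhibition. Put both doses in the figure.

This dose effect is not established in primary cells, so add two checks. Try cell-permeant Ht31 (20 µM, one hour) and its inactive control at your original dose, since it dislodges type II PKA without competing with cAMP. Also film a PKA reporter at ten-second intervals.

Early activation, low-dose inhibition and an Ht31 block together implicate PKA. To call it dispensable, you need polarization while the reporter shows it suppressed.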